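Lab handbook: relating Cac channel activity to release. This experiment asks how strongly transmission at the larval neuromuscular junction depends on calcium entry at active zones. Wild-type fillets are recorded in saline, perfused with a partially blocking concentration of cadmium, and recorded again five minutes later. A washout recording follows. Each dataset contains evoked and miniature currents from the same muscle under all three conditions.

1. Compare each junction directly with its own baseline. Days of RNAi against a release component can also deplete partners such as Unc-13, which makes measuring them essential. A five-minute block leaves too little time for such expression changes to matter, so no partner panel is needed.

2. Divide mean evoked amplitude by mean miniature amplitude in each condition. This estimates quantal content while accounting for changes in muscle sensitivity.

3. Check recovery after washout to exclude rundown, then report the decrease as the effect of reduced calcium entry.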